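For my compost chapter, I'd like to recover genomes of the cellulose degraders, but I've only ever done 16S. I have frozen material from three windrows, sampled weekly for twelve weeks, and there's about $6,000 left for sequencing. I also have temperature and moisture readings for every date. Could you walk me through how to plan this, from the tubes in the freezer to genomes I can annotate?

I'd shotgun sequence about 18 samples deeply, because compost is diverse and assembly needs depth.

1. Choose six dates per windrow, covering heating, peak temperature, cooling and curing. Favour the hot and cooling phases, when cellulose degraders tend to thrive, and use any 16S data to guide you.
2. Homogenise while frozen and extract about 0.25 g with PowerSoil Pro, including a blank. Trial a few first, aiming for at least 100 ng by Qubit, and add an inhibitor cleanup if extracts are brown.
3. Request 2x150 Illumina reads at 15 to 20 Gb per sample. Get quotes, but budget about $4,500 including library prep, keeping the rest for extractions and repeats.
4. Trim with fastp and co-assemble each windrow with MEGAHIT. Arrange cluster access now, as you may need 250 to 500 GB of RAM. The nf-core/mag pipeline automates much of this.
5. Map all samples separately to each assembly, bin with MetaBAT2 and SemiBin2, and merge with DAS Tool.
6. Keep genomes over 50% complete and under 10% contaminated by CheckM2, dereplicate with dRep, and classify with GTDB-Tk.
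7. Annotate with Bakta and dbCAN, looking for several cellulases together (GH5, GH6, GH9, GH48) plus binding modules or cellulosome genes. Then relate CoverM abundances to temperature and moisture.

If weekly dynamics matter, add inexpensive 16S on all 36 samples. Spreading the shotgun reads over all 36 could make rarer genomes harder to bin, as their coverage per sample gets noisy. That doesn't hold for every binner or community, so compare both designs on simulated reads if you're tempted. Keep spare material frozen for long reads should key genomes come out fragmented.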